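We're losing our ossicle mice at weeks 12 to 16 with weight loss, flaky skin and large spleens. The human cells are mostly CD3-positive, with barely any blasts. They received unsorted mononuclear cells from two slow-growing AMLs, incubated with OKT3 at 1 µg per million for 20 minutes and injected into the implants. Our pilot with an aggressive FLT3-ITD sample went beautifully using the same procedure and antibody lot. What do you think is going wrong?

This looks like xenogeneic graft-versus-host disease from patient T cells that survived the OKT3. Coating doesn't itself kill them, so the mouse has to clear them. I'd consider these explanations, in order:

1. Injecting into the implant let T cells escape, perhaps because they're cleared less well there than in blood. Your FLT3-ITD pilot probably outcompeted the survivors or ended before they could expand, so it didn't really test the method.
2. These samples carried more T cells than the pilot, which could compound the problem. Measure CD3 in each and set your depletion accordingly.

A bad antibody lot is unlikely to be the main issue. For a quick check, compare the pilot's duration and starting T cell fraction with these, and stain any banked pilot spleen for CD3. Finding T cells there would show that escape was already happening. Skin and liver histology can confirm the diagnosis.

Next time, keep your OKT3 step and inject 0.4 to 1 million cells intravenously. AML colonizes established ossicles about as well that way, even without irradiation. The route effect varies between labs, so check it in a few mice with one of these slow samples.

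If you must inject the implants, use CD3 magnetic beads, aiming for under 0.5% residual T cells, and check with CD5 or CD2 because beads can mask CD3. If T cells still appear, add intraperitoneal OKT3 at transplant, around 5 to 10 mg/kg. With either route, weigh weekly and bleed monthly from week 4.

Systemic OKT3 may help mice that are still well, but euthanize those at humane endpoints. Freeze their ossicle cells and deplete before any passage. These AMLs may yet engraft given more time.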